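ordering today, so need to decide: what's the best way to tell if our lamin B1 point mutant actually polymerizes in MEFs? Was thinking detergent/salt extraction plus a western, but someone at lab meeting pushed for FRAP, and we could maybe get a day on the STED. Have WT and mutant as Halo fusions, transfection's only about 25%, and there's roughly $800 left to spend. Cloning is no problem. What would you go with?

I'd go with extraction plus a western. It's cheap, asks whether the mutant joins the insoluble lamina, and works at 25% transfection because you blot for the tag. Spend the money on an anti-HaloTag antibody, mutagenesis primers and, if you have none, a fluorescent Halo ligand, which should together roughly fit your budget.

1. Clone a known assembly-defective control, such as a rod deletion, keeping Halo at the N terminus so the CaaX motif is processed. Also make each construct with the CaaX cysteine changed to serine, and compare mutant with wild type within each background.
2. Transfect modest amounts of DNA and harvest at 24 to 48 hours, since overexpressed lamin can aggregate and pellet.
3. Extract for 10 minutes on ice in 0.5% Triton with 150 mM NaCl and protease inhibitors, spin, and repeat with nuclease and then 500 mM NaCl. Dissolve the pellet in SDS or 8 M urea.
4. Load equal cell equivalents from three experiments, with GAPDH and endogenous lamin as fractionation controls.
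5. Extract labelled cells on coverslips too, to check that what remains is a smooth rim.

If money is tight, skip the antibody and scan the gel for Halo ligand fluorescence.

FRAP is the best follow-up for a subtle difference, though wild type takes hours to recover. Include the serine versions, because the farnesyl anchor may keep a poorly polymerizing mutant at the rim and immobile. That isn't certain for B1, but a defect appearing only without the anchor would point to it. I'd skip STED, which won't reliably resolve individual filaments. A mutant can also ride along with endogenous lamins, so proving it polymerizes alone takes lamin-null cells or purified protein and EM.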